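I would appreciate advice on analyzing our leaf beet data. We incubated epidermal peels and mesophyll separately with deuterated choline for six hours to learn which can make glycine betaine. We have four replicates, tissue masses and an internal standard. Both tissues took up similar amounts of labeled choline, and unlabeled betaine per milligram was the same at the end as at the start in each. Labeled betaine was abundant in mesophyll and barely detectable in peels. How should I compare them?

The standard approach is to compare labeled product in the separated tissues, and its weakness is that a tissue which loses its metabolites in medium can falsely look inactive. That happens with alkaloids in lupin epidermis. The warning sign is a collapse of the existing unlabeled pool, and the remedy is to feed a whole leaf through its petiole and peel at harvest.

Your unlabeled betaine held steady in both tissues, so that loss is absent here. The peels also took up the precursor. Go ahead with the direct comparison.

Divide each labeled betaine signal by the internal standard signal and tissue mass. Calculate percent labeling as 100 × labeled / (labeled + unlabeled), remembering that pool size affects it. Compare the tissues across your four replicates, pairing samples that came from the same leaf, and show the choline uptake and stable betaine pools alongside. You can then report that mesophyll converts choline to betaine much more actively than epidermis under these conditions. There is no need to repeat the feeding.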